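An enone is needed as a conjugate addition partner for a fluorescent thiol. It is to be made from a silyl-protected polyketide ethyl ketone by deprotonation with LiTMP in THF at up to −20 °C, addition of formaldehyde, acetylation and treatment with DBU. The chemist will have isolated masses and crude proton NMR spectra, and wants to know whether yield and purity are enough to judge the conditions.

The answer follows from where the alkene's substituents come from. The ketone supplies the α carbon, which carries a methyl group and the acyl group. The aldehyde supplies the β carbon, which after loss of acetic acid retains the two groups originally attached to its carbonyl carbon.

With most aldehydes those groups differ, so two geometries exist, and the yield of E equals the total enone yield multiplied by E/(E + Z). That fraction can depend on how the enolate was made. For complex ethyl ketones with LiTMP and a saturated aldehyde bearing a carbon chain, warming above −30 °C gives roughly three parts E to one part Z, whereas stopping at −50 °C gives excellent E selectivity, though examples are few. Such couplings call for comparing cold and warm enolizations through to the alkene.

Formaldehyde, however, supplies two hydrogens. The product is a terminal methylene enone with no E or Z form, and its two vinyl signals belong to one compound. There is no isomer fraction to control. Run the sequence as planned and judge it by yield and purity.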